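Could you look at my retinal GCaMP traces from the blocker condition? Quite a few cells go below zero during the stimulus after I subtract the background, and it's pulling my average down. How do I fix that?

My first suspect is oversubtraction, but some cells may really be suppressed, so don't clip or discard the negative traces. Plot raw cell and background fluorescence separately against the stimulus. Negative ΔF/F only means below baseline, whereas corrected fluorescence consistently below zero means you're subtracting too much.

1. If the background jumps exactly with the stimulus, light is probably reaching the detector. Confirm this with the excitation off, then subtract the measured leak or improve the filtering. On a scanning rig, you can stimulate during flyback.

2. If the background rises slowly while the cell stays flat, your background region probably contains responding processes. Use a nearby unlabelled area or vessel lumen, or scale the neuropil subtraction, starting around 0.7 and checking that your conclusion survives other values.

3. If the raw cell signal falls, check for movement and compare blank trials for bleaching. A dip that survives both is probably real. L-AP4 alone leaves OFF cells suppressed by light, and even full glutamate blockade may spare inhibition driven by melanopsin cells. Try fresh blockers, then GABA and glycine antagonists. In mouse retina, DNQX cocktails can also spare some OFF input, probably through kainate receptors. This may not happen in every preparation, so check whether the kainate antagonist ACET (1 µM) removes any remaining dips.

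Recalculate ΔF/F using a few seconds before each stimulus, watching for tiny baselines that exaggerate dips. If the dips remain, report increasing, decreasing and unresponsive cells separately, with thresholds set from blank trials, so opposite responses don't cancel.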